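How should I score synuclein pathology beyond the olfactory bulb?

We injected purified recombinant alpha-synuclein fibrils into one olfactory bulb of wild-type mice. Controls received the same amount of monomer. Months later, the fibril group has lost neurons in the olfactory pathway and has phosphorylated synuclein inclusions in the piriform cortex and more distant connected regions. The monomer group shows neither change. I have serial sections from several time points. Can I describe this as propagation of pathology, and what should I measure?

Yes, that description fits, and ordinary regional mapping will do the job.

Neuron loss would complicate matters if you had expressed synuclein from an AAV. Degenerating axons might then let vector out, allowing downstream neurons to manufacture the protein, even if a reporter-only control looked clean. Your inoculum was purified protein, so there are no vector particles to escape and no reason to add a reporter co-injection group.

Choose your regions from an atlas before looking at the slides. Stain fibril and monomer sections together, apply one threshold, and have someone blind to group count inclusion-bearing neurons per unit area at matched levels. Average within each mouse, then compare groups by region and time. Count total neurons too, since inclusions can become scarcer when the cells carrying them die.

Pathology that appears progressively in connected regions, and is absent after monomer, supports seeded propagation. Just keep the usual anatomical distinction in your wording: neurons projecting to the bulb can take up injected fibrils directly, so regions further along the circuit say more about passage between cells.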